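The pellet from a 30,000 × g spin of infected leaf extract looks like waste to someone seeking small vesicles. Yet it holds most of the recoverable pathogen protein associated with the plant's uptake compartments, probably because these include larger structures. Any clearing step can do such damage when the property it sorts by travels with the thing being sought.

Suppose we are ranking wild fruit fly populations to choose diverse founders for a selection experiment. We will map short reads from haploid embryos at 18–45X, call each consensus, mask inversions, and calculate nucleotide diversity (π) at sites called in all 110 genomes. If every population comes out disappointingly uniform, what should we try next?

Look first at what the analysis throws away. The all-genomes rule is our spin, and the rejected sites are our pellet. Variable sites fail most often, and 110 genomes give each one 110 chances to fail. What survives resembles the reference, so we could reject perfectly good founders.

Unlike a pellet, however, the sites can't simply be retrieved and used. The rule also conceals the tendency of shallow genomes to look too similar, so depth must be controlled through the choice of genomes.

1. Drop the shared-site requirement and mask each genome separately.
2. For each pair, divide differences by sites called in both, including invariant sites.
3. Plot depth against mean distance to a fixed panel about equally related to all populations.
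4. Calculate π from genomes above the depth where the curve flattens. About 25X is a guide, but derive your own cutoff.
5. Where fewer than two genomes qualify, rank that population by its π relative to similar-depth genomes from one well-sampled population.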